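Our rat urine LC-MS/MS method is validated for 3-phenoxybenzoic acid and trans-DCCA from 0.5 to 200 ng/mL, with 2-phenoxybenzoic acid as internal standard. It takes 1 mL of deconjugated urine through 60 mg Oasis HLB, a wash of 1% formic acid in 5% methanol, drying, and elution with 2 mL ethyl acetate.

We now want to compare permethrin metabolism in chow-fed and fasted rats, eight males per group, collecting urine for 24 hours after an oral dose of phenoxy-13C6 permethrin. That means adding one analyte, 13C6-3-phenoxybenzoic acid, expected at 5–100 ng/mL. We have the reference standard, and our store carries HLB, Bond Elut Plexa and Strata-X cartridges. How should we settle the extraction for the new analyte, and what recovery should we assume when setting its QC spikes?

The new analyte is 3-phenoxybenzoic acid with six heavier carbons, and I already have a validated extraction for that molecule. Carbon-13 makes no practical difference to its acidity or hydrophobicity, and ring carbons will not exchange during deconjugation. The formic acid wash will keep it neutral and retained, ethyl acetate will elute it, and any losses on drying or to plastic will match those of the unlabeled compound. Screening Plexa and Strata-X would answer nothing I need to know.

Could fasting upset this? It changes urine volume, pH and ketone content, but ketone bodies are too polar to compete seriously for 60 mg of HLB and should mostly wash through. Ion suppression could differ between groups, and 2-phenoxybenzoic acid need not track it perfectly. That is only a possibility, and it concerns the urine, so it gives me no reason to change sorbent.

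Could anything already present masquerade as the analyte? Chow might contribute unlabeled 3-phenoxybenzoic acid, and the internal standard is its isomer, but both give m/z 213 in negative mode, against 219 for the labeled compound. Their natural isotope signal six units higher is negligible, and the main DCCA chlorine cluster at 207 to 211 is also clear. The phenoxide fragment retains the label, so the usual 213 to 93 transition becomes 219 to 99. The expected 5 to 100 ng/mL lies within the validated range.

I am highly confident in keeping the HLB extraction unchanged and assuming the recovery already validated for unlabeled 3-phenoxybenzoic acid. I would spike QCs at nominal concentrations, say 1.5, 30 and 150 ng/mL, without adjusting for recovery, and read them against extracted calibrators. Preparing the first batch's QCs in both fed and fasted blank urine will cover the matrix question.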